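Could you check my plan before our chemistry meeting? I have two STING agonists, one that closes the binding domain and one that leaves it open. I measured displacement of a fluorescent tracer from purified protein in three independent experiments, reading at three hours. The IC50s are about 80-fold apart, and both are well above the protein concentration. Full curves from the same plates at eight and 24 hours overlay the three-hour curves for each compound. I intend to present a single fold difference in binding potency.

The overlapping curves at three, eight and 24 hours are the useful detail here. They show that both compounds had reached binding equilibrium by your first reading, so your plan is sound.

Different binding modes and widely separated potencies would concern me in an accumulating cellular assay. There, a slow agonist can continue moving leftward after its competitor has settled, making the ratio depend on when you collect the medium. Neither of your curves is moving, and you need no further kinetic work.

Fit each displacement curve with a four-parameter logistic model. Within each experiment, divide the weaker compound's three-hour IC50 by the stronger one's. Average the three log ratios, calculate a t-based 95% confidence interval, and convert back to a fold difference. Keep your sample size at three, because rereading a plate does not create an independent replicate.

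Put that single number on the slide, along with the tracer and protein concentrations, and describe it as relative binding potency at purified STING.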